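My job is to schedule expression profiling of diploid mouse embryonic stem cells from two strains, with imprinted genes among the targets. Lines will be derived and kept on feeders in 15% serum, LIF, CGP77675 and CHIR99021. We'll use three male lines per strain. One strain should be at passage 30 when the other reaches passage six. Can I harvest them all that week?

The groups would have spent very different lengths of time in the derivation medium. If a culture condition slowly wears away an inherited mark, time in culture becomes a hidden treatment, and replicates sharing that history will share its bias.

In mouse androgenetic haploid cells, this mixture gradually loses paternal methylation at the H19 and IG control regions, probably because of the serum. I can't assume that diploid cells follow suit. If they do, the older lines will be less methylated, and I could report a culture effect as a strain difference.

So I'll freeze the first set early and harvest at matched passages. Matching alone could leave both sets eroded, however, so I'll also borrow the haploid schedule. The two inhibitors (1.5 µM CGP77675, 3 µM CHIR99021) and LIF will be present from blastocyst plating onward. Serum stays for the outgrowth, as haploid outgrowths can't be passaged if started without it. After one or two passages, everything moves to serum-free N2B27. I'll bisulfite-sequence both regions early and at harvest, expecting roughly half methylation if these diploid lines have held their imprints.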